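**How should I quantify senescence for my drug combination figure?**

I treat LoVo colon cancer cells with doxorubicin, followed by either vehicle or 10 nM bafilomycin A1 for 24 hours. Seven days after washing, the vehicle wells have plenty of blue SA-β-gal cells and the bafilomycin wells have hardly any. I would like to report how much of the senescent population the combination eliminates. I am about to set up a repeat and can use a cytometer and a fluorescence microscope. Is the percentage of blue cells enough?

**Best answer**

No, because that percentage can show elimination when the cells are still present. SA-β-gal is a lysosomal activity, and a bafilomycin pulse can suppress the stain for a full week in cells that otherwise look senescent. Keep it out of your definition, including any combined score. Bright LysoTracker staining does not show that the enzyme has recovered, and side scatter is a doubtful replacement because granularity can rise too.

Run the repeat this way.

1. Include untreated cells and both treatment arms. Sample and count each before bafilomycin, at washout and on day seven.
2. Harvest the adherent cells, fix in 70% ethanol, and stain with propidium iodide plus RNase. Collect at least 10,000 events on a logarithmic DNA axis, removing doublets while keeping giant cells.
3. Find 2C in the untreated sample, align the histograms, and use the same 2C, 4C, 8C and 16C gates everywhere.
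4. Divide cells above 4C by all intact singlets, then multiply by the dish count. Report the fraction and the number, since slower diploid regrowth can raise the fraction by itself.
5. Give parallel wells EdU for 24 hours. Score cells that are enlarged, p21-positive and EdU-negative, using the untreated 95th percentiles as size and p21 cutoffs. Rely on this if you see little polyploidy, because the DNA score misses arrest at 2C or 4C.
6. Measure secreted IL-8 and VEGF per cell. Measure death too, as it can accompany raised IL-8.

Plot SA-β-gal separately. It should roughly track your score after doxorubicin alone. If only the stain falls after bafilomycin, suspect interference.

This advice rests largely on one cell line at one dose, and the recovery time is uncertain. Treat ploidy as a proxy and validate the imaging in LoVo. Some polyploid cells produce progeny, so follow regrowth before calling the arrest permanent.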